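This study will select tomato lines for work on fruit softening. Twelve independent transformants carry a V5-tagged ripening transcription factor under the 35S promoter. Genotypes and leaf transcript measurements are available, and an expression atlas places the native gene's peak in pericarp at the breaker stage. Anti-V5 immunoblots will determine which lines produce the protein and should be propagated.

Protein will be assessed in breaker-stage pericarp, and all lines will be retained until they fruit. An earlier leaf screen would be quicker, but constitutive transcription does not ensure accumulation. A regulator can be cleared from leaves while persisting where it normally acts.

Because that pattern is not established for this factor, a pilot will compare pericarp and leaf from the same plants. Controls will be matching nontransgenic tissues and transiently transfected protoplasts, the latter verifying detection only. The full comparison will use equal protein loads from stage-matched samples of the successful tissue. Leaves will be accepted only if they give reliable bands.

A line with transcript and a blank leaf lane will be classed as unresolved. Its leaf protoplasts will receive 50 µM MG132 or DMSO alone, with extraction after zero, two and four hours. Signal confined to MG132 samples will be read as suggesting proteasomal degradation. Living cells are required because inhibitors in lysis buffer cannot reverse earlier losses.

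Activity will be assessed separately against an untagged construct, since band strength may not predict softening.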